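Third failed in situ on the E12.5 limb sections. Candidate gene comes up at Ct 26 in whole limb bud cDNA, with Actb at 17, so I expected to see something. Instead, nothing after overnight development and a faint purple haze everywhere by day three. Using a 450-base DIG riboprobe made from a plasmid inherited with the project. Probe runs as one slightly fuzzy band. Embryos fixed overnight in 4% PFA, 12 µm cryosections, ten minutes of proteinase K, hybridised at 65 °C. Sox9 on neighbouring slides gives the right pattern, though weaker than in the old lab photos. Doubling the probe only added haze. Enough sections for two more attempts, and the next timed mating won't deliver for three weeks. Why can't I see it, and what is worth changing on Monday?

My first suspect is the inherited probe, which could be sense strand or the wrong insert. Next is sensitivity: your transcript is roughly 500-fold below Actb, and weak Sox9 suggests the protocol is underperforming.

Sequence the plasmid before using more sections, and confirm which enzyme and polymerase give antisense. Run a no-RT control too, to check that Ct 26 reflects RNA. If the plasmid is wrong, amplify an 800 to 1,000 base template from limb cDNA with a T7 promoter on the reverse primer. That is worth doing anyway, since longer probes give more signal.

On Monday, optimise with Sox9 on any expendable sections. Compare zero, three and ten minutes of proteinase K at your usual concentration, then postfix, since cryosections overdigest easily. Use fresh formamide, antibody and NBT/BCIP, with fresh pH 9.5 staining buffer.

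Once Sox9 is strong, spend one attempt on the verified probe at the original concentration, with a sense control. Acetylation and levamisole should reduce haze, and 10% polyvinyl alcohol in the developer strengthens weak signals.

If that is blank, use the last sections for RNAscope or HCR, because low, widespread expression can look just like haze with DIG. Order those probes now and keep the timed mating going.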